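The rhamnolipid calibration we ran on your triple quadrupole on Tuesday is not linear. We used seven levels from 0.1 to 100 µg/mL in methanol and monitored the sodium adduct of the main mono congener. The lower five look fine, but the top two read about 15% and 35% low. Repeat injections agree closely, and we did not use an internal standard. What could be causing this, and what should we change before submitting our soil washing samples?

This is most likely electrospray saturation. A reproducible shortfall that grows with concentration is typical, and 100 µg/mL is very high for a triple quadrupole. Sodium adducts make it worse because they rely on an uncontrolled trace of sodium, and concentrated rhamnolipid also diverts signal into dimers. Detector saturation comes next, followed by a preparation error in the top two standards, which repeat injections would not reveal.

To tell them apart, dilute those two standards tenfold and reinject them. If they now read correctly, the solutions are fine. Then run them undiluted with a deliberately detuned collision energy, alongside the lower levels. If the curve straightens, the detector was limiting, and if it still bends, the source is responsible. If the diluted standards still read low, remake them from stock.

The simplest fix is to stop the curve at your fifth level, add a level or two within that range, and dilute samples to fit. Use 1/x or 1/x² weighting and check that standards back-calculate within 15%, or 20% at the lowest. I would not fit a quadratic through a 35% loss.

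For soil washings, I would also move to negative mode, because their variable salt content will shift the sodium adduct response. Use about 5 mM ammonium acetate in the mobile phase and, if your congener is Rha-C10-C10, monitor m/z 503 to 169 with 503 to 333 as the qualifier. Recheck the linear range afterwards. Add a fixed amount of internal standard to every vial, ideally a labelled rhamnolipid or a congener absent from your product.

Before submitting the whole set, send a few representative washings at hundredfold and thousandfold dilutions, plus a rhamnolipid-free soil washing with and without a spike. Agreement between dilutions and 80 to 120% recovery would justify solvent calibration; otherwise, use matrix-matched standards. Centrifuge out the soil and dilute in at least 50% methanol, since rhamnolipids can stick to filters and plastic.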